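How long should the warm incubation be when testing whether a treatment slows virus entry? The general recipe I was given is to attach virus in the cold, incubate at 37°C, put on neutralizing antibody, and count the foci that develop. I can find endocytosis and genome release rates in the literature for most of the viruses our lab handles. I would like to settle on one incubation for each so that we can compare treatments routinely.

Measure it for each combination of virus, cells and antibody. You want the time at which half the bound infectious virus has escaped neutralization, and your literature rates cannot supply it.

It seems logical that escape must precede genome release, but it can be far slower. For human astrovirus 1 in Caco-2 cells, release is half done in around 45 minutes, while half-escape takes roughly an hour with a monoclonal and can take two with serum. A short incubation then leaves almost nothing to inhibit. Conversely, human metapneumovirus in bronchial cells can pass halfway within about ten minutes, so a long incubation lets delayed virus catch up.

1. Settle on one antibody preparation, dilution, contact time and temperature. Changing any of these calls for a new curve.
2. Apply antibody before warming. More than a few surviving foci suggests weak neutralization or accidental warming during attachment.
3. Run vehicle-treated cells through 0, 5, 10, 20, 30, 60, 120, 180 and 240 minutes of warming, with antibody-free wells alongside.
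4. Compute escaped fraction = foci with antibody / foci without antibody.
5. Make sure that warmed samples lie on both sides of 0.5. Go earlier if the first already exceeds it, and later if counts have not levelled off. Interpolate the crossing and adopt that time.
6. Stop all treatments identically and give each its own antibody-free denominator. Slower entry appears as a smaller fraction.
7. Confirm hits by comparing fold delays with an assay that uses no antibody. Do not subtract one assay's half-time from another's.

When calibration is impossible, borrow the time for the most similar reagent against the same virus. There is too little evidence to say that sera always give longer times than monoclonals, or to convert between them, so check your own reagent when you can.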